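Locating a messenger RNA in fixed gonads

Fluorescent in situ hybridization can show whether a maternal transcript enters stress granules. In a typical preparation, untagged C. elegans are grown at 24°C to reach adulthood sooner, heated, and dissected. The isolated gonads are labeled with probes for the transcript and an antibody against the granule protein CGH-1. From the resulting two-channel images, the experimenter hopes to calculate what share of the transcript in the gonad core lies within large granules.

This measurement depends most on how the donor animals were raised. Growth at 24°C leaves very few gonads able to form large core granules, even without a transgene. A transcript may then appear dispersed merely because there is nothing for it to enter. Neither oocyte granules nor heat-shock reporter induction exposes the failure, since both survive warm rearing.

Culture donors on ample food at 20°C from hatching. At 18–20 hours after mid-L4, warm sealed plates in a 31°C bath for three hours, then dissect and fix without delay. Process unheated siblings in parallel, and use the two sets to choose a granule size cutoff.

Inspect the CGH-1 channel first. About nine in ten heated cores should contain large granules, and unheated cores should rarely have any. Then exclude oocytes and perinuclear P granules, and divide the background-corrected RNA signal inside large granules by that in the whole remaining core.

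Support for this precaution is limited to one heat regimen. For another stress or tissue, compare both rearing temperatures directly before assuming that it applies.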